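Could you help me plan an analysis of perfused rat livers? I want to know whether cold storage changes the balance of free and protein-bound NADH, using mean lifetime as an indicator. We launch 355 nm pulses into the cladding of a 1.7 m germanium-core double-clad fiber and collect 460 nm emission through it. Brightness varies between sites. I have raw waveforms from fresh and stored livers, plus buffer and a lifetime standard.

Isolate the liver pulse before comparing groups. Your fiber also emits around 460 nm, mostly in an early spike from its entrance rather than along its length. Liver light arrives a round trip later, about 17 ns. Averaging over both shortens lifetimes most at dim sites, mimicking more free NADH.

Remove the baseline, start at the trough, and retain five to seven lifetimes of decay. Take that window's centroid and subtract the delay calibrated with your identically gated standard. This is not widely validated, so make sure buffer leaves the window flat.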